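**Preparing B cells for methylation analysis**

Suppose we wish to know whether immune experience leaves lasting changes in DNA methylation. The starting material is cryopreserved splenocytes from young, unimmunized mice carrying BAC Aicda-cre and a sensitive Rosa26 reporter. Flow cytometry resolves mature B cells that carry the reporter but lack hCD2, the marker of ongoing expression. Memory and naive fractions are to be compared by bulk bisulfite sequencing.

A permanent reporter records Cre activity whenever it occurred. Low Aicda expression in developing B cells can trip it without visible hCD2, and these cells mature into labeled, CD93-negative naive cells. They may form most of the labeled pool, diluting any methylation difference belonging to memory.

Begin with one aliquot per animal and calculate:

Developmental share ≈ labeled fraction of T2 cells ÷ labeled fraction of mature non-germinal-center cells.

The estimate assumes constant labeling over time and equal survival. Published experience is inconsistent, so determine it afresh whenever the driver, reporter or age changes.

Above all, make inclusion depend on evidence beyond the reporter. Within mature, non-germinal-center, reporter⁺hCD2⁻ B cells, take the IgM⁻IgD⁻ subset, ideally verified by IgG or IgA staining. Unswitched memory requires a separate tube of IgM⁺ cells positive for CD73, CD80 or PD-L2, with marginal zone cells removed. Memory lacking these markers is forfeited, which should be stated. Obtain enough DNA by combining animals, and reserve some to compare the proportion of mutated JH4 introns against unlabeled naive and germinal center references.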